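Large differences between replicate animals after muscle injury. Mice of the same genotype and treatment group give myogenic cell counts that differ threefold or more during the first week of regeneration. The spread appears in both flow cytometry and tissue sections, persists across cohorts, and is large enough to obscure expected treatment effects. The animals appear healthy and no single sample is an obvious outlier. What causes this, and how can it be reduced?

The likeliest cause is uneven injury. Because both flow cytometry and sections show the spread, digestion and gating are unlikely to be the main source.

1. The injured fraction varies. Injections leak or miss part of the muscle, leaving spared regions with few myogenic cells. Use one operator, anaesthetised mice and a fixed technique, typically 50 µl of 1.2% BaCl2 or 10 µM cardiotoxin per tibialis anterior, delivered slowly along its length with a 30G needle. Practise with dye in cadavers.
2. Toxin dose varies. Cardiotoxin differs between lots, so use one tested lot in single-use aliquots. Larger volumes of either agent also kill more satellite cells and delay division, so uneven delivery may scatter early counts. For counts within two days, pilot 10 µl from a microsyringe and check coverage.
3. Timing varies. Cell numbers climb steeply between days two and four, so match the interval from injury to harvest to within an hour or two.
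4. The animals differ. Match age, sex and weight, and spread treatments across cages and injection order.

To distinguish these, measure the necrotic or regenerating fraction in existing whole cross-sections at three levels and plot it against cell count. A strong relationship points to delivery, whereas variable counts within fully injured areas point to timing, the animals or satellite cell survival.

For future cohorts, count within the injured area and set a blinded inclusion threshold, such as 80% damage, provided treatment does not itself alter injury. If the spread persists, size groups from the observed variance of log counts, or try a standardised freeze injury for later time points, since severe freezing leaves very few satellite cells at first.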